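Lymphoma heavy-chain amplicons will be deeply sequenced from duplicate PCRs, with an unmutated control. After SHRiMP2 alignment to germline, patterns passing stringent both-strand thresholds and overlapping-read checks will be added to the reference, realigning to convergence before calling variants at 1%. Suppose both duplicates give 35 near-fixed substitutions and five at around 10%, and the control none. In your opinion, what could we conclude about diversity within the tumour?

The step I would examine first is the realignment, because adding a false pattern to the reference could attract reads and reinforce it. But realignment cannot create bases in reads. About a tenth of them would have to carry the same error or misalignment, pass both-strand and overlap checks, and recur in separate PCRs. That is unlikely at ten times your calling threshold. The clean control argues against recurrent sequencing errors, although it tests alignment of heavily mutated reads less well, so glance at any calls beside indels. Iteration should mainly recover real reads that germline alignment would lose.

Bystander B cells could also contribute variants, but their reads would lack the tumour's shared mutations and carry different junctions. With 35 substitutions near fixation, there is little room for a 10% unrelated population.

I would conclude that the tumour descends from a heavily mutated common ancestor and contains real subclonal diversity. The 35 substitutions mark that ancestry, apart from any inherited allelic differences, while the five mark later diversification in roughly 10% of the amplified molecules each. They could represent one subclone or several, which their linkage on reads can help distinguish. This shows that mutation continued after the clone arose, though not necessarily that it is still active.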